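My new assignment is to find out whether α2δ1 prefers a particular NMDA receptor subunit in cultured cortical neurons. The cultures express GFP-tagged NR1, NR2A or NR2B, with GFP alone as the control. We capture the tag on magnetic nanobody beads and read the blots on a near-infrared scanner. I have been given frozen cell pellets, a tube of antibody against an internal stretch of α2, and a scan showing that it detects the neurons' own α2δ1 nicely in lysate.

The tags make capture uniform, but the prey is still native, heavily glycosylated α2δ1. Each subunit might carry a different pool, and this antibody could miss one despite its good lysate band. I could mistake that for a preference, so my priority is to read every pull-down through separate epitopes.

1. I will order an α2 N-terminal antibody as my main probe and a δ1 antibody to confirm it. The internal one becomes supplementary.
2. I will split each reduced eluate across three blots, each with input and the GFP-only precipitate, which replaces control IgG here. I will also verify bait capture.
3. I will use gradient gels and low-fluorescence 0.2 µm PVDF to keep both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars.
4. I will heat a reserved portion of washed beads at 100°C for 10 minutes in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. After cooling, I will add octylthioglucoside to 0.65% and digest with PNGase F for 18 hours at 37°C, alongside a mock digest. I will probe with both α2 antibodies, expecting authentic α2 near 100 kDa.
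5. I will scan whole lanes and log any band around 75 kDa separately as possible degraded α2.
6. I will score association wherever N-terminal and δ1 signals reproducibly exceed the control, even with a blank internal blot. A negative needs every probe blank and good capture. An NR2 positive without NR1 would worry me, since assembled receptors contain NR1.
7. I will compare unsaturated internal-to-N-terminal ratios between baits, then reload to matched N-terminal signals to rule out simple sensitivity differences.

The evidence behind this concern is narrow, and masking by sugars is a hypothesis. A size shift would prove only glycosylation. I would need a missing signal to return after digestion to argue for masking, so the enzyme cannot replace the extra antibodies.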